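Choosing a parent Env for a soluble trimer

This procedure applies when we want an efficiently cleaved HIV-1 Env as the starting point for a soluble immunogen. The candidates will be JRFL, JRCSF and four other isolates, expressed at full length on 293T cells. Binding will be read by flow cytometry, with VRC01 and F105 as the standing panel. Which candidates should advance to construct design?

JRCSF is the name to notice. It expresses well on transfected 293T cells and behaves as efficiently cleaved, yet VRC01 and b12, both neutralizers of its pseudovirus, leave those cells almost unstained. A VRC01/F105 ranking could wrongly eliminate it.

1. Reserve that ratio for bright VRC01 staining, and carry dim candidates forward, since dividing near-background values yields no information.
2. Measure their expression with 2G12 or PGT121, whichever epitope is present. These bind outside the CD4 binding site, whereas VRC01 would understate JRCSF expression.
3. Relate PGT151 to that marker, and separately relate F105 to it. Cleavage is supported when the former is strong and the latter weak.
4. Compare both values with JRFL, because it provides a cleaved reference.

Does this guarantee a cleaved parent? It does not, since antibody binding is indirect evidence. The approach is workable for JRCSF, while its reliability for the four other isolates isn't established. What holds firmly is that dim VRC01 staining cannot disqualify a parent. Advance the well-expressed candidates that combine strong PGT151 with weak F105.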